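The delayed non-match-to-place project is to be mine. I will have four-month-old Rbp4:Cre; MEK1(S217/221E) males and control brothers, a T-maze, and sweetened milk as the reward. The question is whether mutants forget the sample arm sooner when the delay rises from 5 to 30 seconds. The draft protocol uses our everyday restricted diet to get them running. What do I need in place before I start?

Above all, I need a different feeding plan. These mutants can sicken and die on an everyday restricted diet, though the evidence amounts to anecdote, and I cannot assume that holding them above 90% of starting weight is protective.

I will first follow weight, condition and survival with food freely available, and fix humane endpoints. Healthy mice of both genotypes will then lose food for just 2 hours, or 4 at most, before one short daily session. That is sufficient for learning in 5-minute reaching sessions. For my maze, I will have to confirm that they complete enough trials. Since nobody has shown that shorter fasts reduce deaths, I will weigh and inspect them daily.

Why would a layer V mutant die at all? Nobody knows. Rbp4:Cre recombines in the liver too, and these animals have enlarged livers, but liver disease is only a conjecture. Any Cre-expressing tissue could harbor a disease that progresses regardless of meals.

I will pilot the 2-hour fast, and stop fasting the mutants if they show illness.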